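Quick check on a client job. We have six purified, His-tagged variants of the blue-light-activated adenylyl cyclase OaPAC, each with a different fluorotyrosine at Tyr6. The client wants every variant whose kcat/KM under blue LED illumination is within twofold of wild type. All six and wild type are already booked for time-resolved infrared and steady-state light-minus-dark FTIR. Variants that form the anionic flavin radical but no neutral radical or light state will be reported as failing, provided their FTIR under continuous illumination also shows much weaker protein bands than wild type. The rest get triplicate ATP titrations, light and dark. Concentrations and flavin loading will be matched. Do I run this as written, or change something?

It helps to trace how a variant gets rejected. Light excites its flavin, Tyr6 donates an electron to make the anionic radical, and proton transfer normally leads on to the neutral radical and the light state. Fluorination changes the tyrosine's acidity and redox potential, so stalling is plausible. Matching concentration and flavin loading removes two trivial reasons for a weak signal.

Time-resolved infrared could miss a small yield of light state that builds up under a steady LED. Your continuous-illumination FTIR largely covers this, because an accumulated population should produce protein bands. A variant that fails both measurements therefore probably does change very little when illuminated.

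However, both measurements are differences from the dark state, so whatever the protein already does in darkness is subtracted away. The client has asked for kcat/KM in the light, with no requirement for a large light response. Tyr6 belongs to the hydrogen-bond network that controls the switch, and altering it could leave the cyclase partly on in the dark. Such a variant could stall at the anionic radical, give weak difference bands, and still fall within twofold of illuminated wild type. Your dark titrations would reveal this, but the rule discards the variant before it reaches them.

Band size also has no established conversion to kcat/KM, which depends on ATP binding and turnover. Against that uncertainty, the rule saves at most six sets of titrations, on proteins already purified, in an assay you must set up anyway.

Change one thing: give all six variants and wild type the triplicate light and dark ATP titrations, and decide pass or fail from illuminated kcat/KM alone. Keep the booked spectroscopy to explain the results. Most stalled variants probably will fail, but the written rule risks rejecting one that meets the client's criterion.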